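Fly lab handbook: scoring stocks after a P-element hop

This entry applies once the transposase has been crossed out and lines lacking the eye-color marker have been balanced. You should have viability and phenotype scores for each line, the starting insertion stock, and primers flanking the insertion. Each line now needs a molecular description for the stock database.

Most people first sequence one short product across the site. Before entering "precise," go further.

1. Prepare homozygous DNA, so balancer sequence cannot confuse the reads.
2. Amplify overlapping pieces covering the gene, promoter and at least 2 kb each way, because small indels can lie 1–2 kb from a clean site. Their frequency is unknown.
3. Sequence every piece, since gels miss changes of a few bases.
4. Compare with the starting stock and background strain to exclude existing polymorphisms.
5. Reamplify and resequence any new difference to rule out PCR error.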